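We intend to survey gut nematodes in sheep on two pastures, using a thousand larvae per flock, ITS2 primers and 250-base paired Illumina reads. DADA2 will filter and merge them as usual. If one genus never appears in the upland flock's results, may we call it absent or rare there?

Your census admits only well-behaved reads, and any entry requirement can exclude a common group that meets it poorly. Picking bacterial colonies from chicken gut cultures can miss an abundant Campylobacter type, possibly because it seldom forms separate colonies.

Merged pairs are your picks, so a plentiful worm with faulty reads could be declared missing. Among fungi this does happen: ITS2 quality fails midway in certain genera, and filtering and merging can remove even the commonest. For nematodes it is just a possibility.

Test it with the step that rescues those fungi. Before filtering, trim every sample with paired-end Trimmomatic, SLIDINGWINDOW:5:20, and rerun. Report the genus as undetected only if it stays missing and the upland sample shows no large unexplained loss between raw and merged counts.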